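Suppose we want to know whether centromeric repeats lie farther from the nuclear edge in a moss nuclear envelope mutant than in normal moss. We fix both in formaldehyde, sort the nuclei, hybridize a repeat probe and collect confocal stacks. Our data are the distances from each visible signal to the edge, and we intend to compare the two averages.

A distance enters the dataset only when the probe produces a detectable signal. The observed distribution is therefore proportional to the true distribution multiplied by detection probability. Formaldehyde can drive that probability toward zero in a mutant alone, even for abundant repeats, so the remaining spots may be unrepresentative.

It follows that we must estimate detection separately for each genotype, as intact nuclei with signal divided by all intact nuclei. Test 0.1%, 0.3% and 1% under otherwise identical conditions, then use one concentration giving high, comparable fractions and undamaged nuclei. The 0.1% value has only qualitative Marchantia support, so moss requires this pilot.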